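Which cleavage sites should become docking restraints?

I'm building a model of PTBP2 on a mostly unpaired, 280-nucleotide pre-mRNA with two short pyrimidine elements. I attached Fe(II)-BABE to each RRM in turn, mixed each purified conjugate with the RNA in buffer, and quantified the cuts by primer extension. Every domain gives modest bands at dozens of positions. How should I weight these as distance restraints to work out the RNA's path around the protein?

Hold off on docking. Those bands may come from PTBP2 occupying different weak sites on different molecules, which no single structure can satisfy. Repeat the probing with 0.1 µM RNA and 0.9–1.2 µM conjugate in 9% nuclear extract, with 1 mM ATP and 20 mM creatine phosphate. Competing proteins probably suppress stray binding enough to offset radical quenching. This is not widely tested, so compare against your buffer conditions. Build restraints from cuts reproducibly at least twice an extract-matched, mock-conjugated cysteine-free control that disappear when the element is mutated.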